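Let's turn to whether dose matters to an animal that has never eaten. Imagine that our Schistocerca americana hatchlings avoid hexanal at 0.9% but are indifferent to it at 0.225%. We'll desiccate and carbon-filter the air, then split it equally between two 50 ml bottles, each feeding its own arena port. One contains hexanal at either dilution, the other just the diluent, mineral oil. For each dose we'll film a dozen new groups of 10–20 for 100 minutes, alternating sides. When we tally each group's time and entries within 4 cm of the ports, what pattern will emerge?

Let's draw the two air paths and mark what differs. Both receive the same dried, filtered air at the same flow, and both pass over mineral oil. Only one carries hexanal, and alternating sides balances any preference for a port or a corner.

Could the oil have a smell of its own? It is barely volatile, although trace impurities might be detectable. We have it on both sides, and adding less than 1% hexanal hardly changes how much oil is present or what it releases. For that background not to cancel, it would have to mask hexanal, change its meaning, or drive hatchlings so strongly that both ports gave the same extreme score. That is a lot to ask of clean oil from a single batch. Neither bottle adds water, so we have no humidity difference either.

One thing doesn't cancel: the airstream removes hexanal while leaving the oil behind. The dose can therefore decline over 100 minutes, at a rate set by liquid volume and airflow. To erase the result, the high dose would have to approach the low one, a fourfold drop, before the hatchlings had done much exploring. A small volume under fast flow could dilute the effect, so we should use fresh, ample solution for each group and compare early and late footage. Fading would weaken avoidance, but we have no reason to expect it to reverse the pattern.

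Given the preferences we've assumed, we expect groups at 0.9% to spend less time within 4 cm of the hexanal port than the oil port, and probably to enter that zone less often. Time should be the clearer measure, because a hatchling may enter before turning away. At 0.225%, both tallies should scatter around an even split. That contrast would show that the response depends on dose before any feeding experience, although indifference would not mean that they cannot smell the lower dose.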